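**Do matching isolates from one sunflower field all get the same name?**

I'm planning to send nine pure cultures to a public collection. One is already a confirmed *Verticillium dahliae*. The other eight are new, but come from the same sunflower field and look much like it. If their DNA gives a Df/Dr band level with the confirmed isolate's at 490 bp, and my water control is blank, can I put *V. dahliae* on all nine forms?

**Best answer:** What stands out is that eight cultures would borrow their name from a neighbour. A shared host cannot separate two species, and matching bands do not close the gap. DNA from a pure *Gibellulopsis nigrescens* culture can give that very 490 bp band, even when the colony passes for *V. dahliae*.

Why this happens is unknown. It is known from one lab using the published cycling conditions, so add authenticated *G. nigrescens* DNA to your run to see how your screen behaves. Water cannot tell you that.

For a deposit, you need ITS even if that lane stays empty. Set up 20 µL reactions with 0.5 µM each of ITS1 and ITS4, 2 mM MgCl₂ and 5 µL of DNA diluted 1:49, and send the products for Sanger sequencing. Align the reads with trusted references, cut them to the same length and build a tree with *G. nigrescens* NR_149327 as the root. Don't just take BLAST's first match, which can say *V. longisporum* for real *V. dahliae*.

Hold the eight forms until each isolate has its own place in the tree.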